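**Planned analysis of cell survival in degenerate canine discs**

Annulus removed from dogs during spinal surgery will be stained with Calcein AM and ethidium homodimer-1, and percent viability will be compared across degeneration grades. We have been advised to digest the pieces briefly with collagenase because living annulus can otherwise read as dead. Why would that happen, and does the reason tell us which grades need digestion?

The cause is unsettled. Dense matrix may exclude Calcein AM, or surface cells may consume it, so we will not choose by tissue density. In healthy bovine outer annulus, direct staining misses most live cells, and digestion restores readings to about 90%.

Dog tissue lies beyond that evidence, so we will stain fresh pieces of each grade with and without Collagenase P (1 mg/mL, 1 hour, 37°C). Our working expectation is that only digested pieces will read high. Given that result, and digested killed controls near zero, we will digest all study samples.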